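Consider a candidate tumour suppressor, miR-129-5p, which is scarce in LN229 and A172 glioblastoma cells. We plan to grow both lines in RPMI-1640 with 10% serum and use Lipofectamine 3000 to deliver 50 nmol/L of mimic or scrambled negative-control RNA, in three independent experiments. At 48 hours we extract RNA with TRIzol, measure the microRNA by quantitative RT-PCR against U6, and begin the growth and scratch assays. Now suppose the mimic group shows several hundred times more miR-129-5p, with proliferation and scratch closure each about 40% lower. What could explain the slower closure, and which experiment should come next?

Our baseline comes from cells given scrambled RNA, and transfection could nudge their own miR-129-5p level. However, the microRNA is scarce to begin with, and even a twofold shift would be small beside a rise of several hundredfold. Both groups also receive the same lipid and RNA dose, so we can reasonably attribute the differences to the mimic.

The slower closure could reflect reduced migration, reduced cell production, or both. A scratch fills as cells crawl and divide, and in 10% serum these lines can roughly double in a day or so. With proliferation down by 40%, we cannot yet say how much of the delay is due to movement.

We will therefore repeat the scratch assay on equally confluent monolayers, blocking division in both groups with a mitomycin C dose that preserves viability, and image them over 12 to 24 hours. If mimic-treated cells still close the gap more slowly, we will conclude that miR-129-5p restrains migration as well as growth. If the difference disappears, reduced proliferation largely explains it.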